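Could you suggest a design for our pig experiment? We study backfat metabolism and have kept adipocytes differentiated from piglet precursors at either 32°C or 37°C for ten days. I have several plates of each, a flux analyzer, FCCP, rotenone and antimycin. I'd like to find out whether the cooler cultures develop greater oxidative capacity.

Most people would start by measuring everything at 37°C. In cool-adapted mouse adipocytes, however, that can conceal a higher FCCP maximum visible at 31°C, although the roughly 2.5-fold basal increase persists. Whether pig cells at 32°C behave similarly needs testing.

Run both cultures together at 32°C, and sister plates at 37°C. Subtract the rotenone/antimycin rate, normalize to DNA, and compare maxima within each temperature. An advantage that shrinks on warming points to masking. A tie at 37°C alone cannot show that adaptation left capacity unchanged or depleted reserve.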